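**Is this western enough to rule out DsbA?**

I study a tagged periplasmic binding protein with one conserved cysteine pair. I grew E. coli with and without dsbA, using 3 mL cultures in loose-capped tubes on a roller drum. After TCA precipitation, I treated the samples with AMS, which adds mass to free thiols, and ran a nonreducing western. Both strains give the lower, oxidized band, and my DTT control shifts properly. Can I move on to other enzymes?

Not yet. Rolled cultures get plenty of air, and some DsbA substrates then form their bond without the enzyme. If that takes minutes while a generation takes an hour, almost everything on your blot will be oxidized. Your DTT control only shows that the shift is detectable.

Dilute both strains heavily into MOPS-glucose, fill 15 mL screw-cap tubes until no headspace remains, and close tightly. Put another pair on the drum. Use duplicate tubes to track density, and harvest while cells are still growing, by OD600 0.4. Uncap, pipette 1.8 mL straight into 200 µL of ice-cold 100% (w/v) TCA, and chill for at least 20 minutes before your AMS workup.

For each lane, calculate upper band / (upper + lower bands). A rise specific to the sealed mutant supports DsbA dependence when oxygen is scarce. A vanishing band could mean degradation.

This behavior is documented for only a few proteins, so also probe OmpA, which should become much more reduced in that culture. To learn whether DsbA accelerates folding in air, use pulse-chase.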